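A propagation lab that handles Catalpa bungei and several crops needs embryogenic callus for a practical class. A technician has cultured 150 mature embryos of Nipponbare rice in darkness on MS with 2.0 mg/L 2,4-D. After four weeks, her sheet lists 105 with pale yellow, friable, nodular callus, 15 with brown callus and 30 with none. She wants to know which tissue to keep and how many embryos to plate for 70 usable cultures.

A hasty switch to Catalpa's recipe would discard good cultures. In mature Catalpa bungei embryos, 2,4-D with little cytokinin tends to yield dying brown callus, so one induces green callus with benzyladenine-rich medium instead. These embryos are rice, where 2,4-D routinely induces embryogenic callus from the scutellum. Keep the medium and select the yellow, nodular tissue as usual.

Each embryo gives a usable culture with probability p, so N embryos give Np on average. Here p = 105/150 = 0.70, and N = 70/0.70 = 100, plus some spares.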